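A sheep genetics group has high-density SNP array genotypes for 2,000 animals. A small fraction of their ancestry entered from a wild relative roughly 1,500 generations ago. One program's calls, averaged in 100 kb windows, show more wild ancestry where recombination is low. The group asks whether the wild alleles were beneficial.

**Why might announcing a benefit be wrong?** Low recombination leaves longer tracts covering more probes, so easier detection alone could produce this pattern.

**Don't 2,000 animals make the map accurate?** No. Tracts missed in every carrier stay missing, and programs may agree well only across megabases.

**What should the group do?** It should vary programs and posterior thresholds, split each map by scale with Haar wavelets, and correlate the maps' coefficients. Only scales where they agree can support a test against recombination, and even there the programs may share biases.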